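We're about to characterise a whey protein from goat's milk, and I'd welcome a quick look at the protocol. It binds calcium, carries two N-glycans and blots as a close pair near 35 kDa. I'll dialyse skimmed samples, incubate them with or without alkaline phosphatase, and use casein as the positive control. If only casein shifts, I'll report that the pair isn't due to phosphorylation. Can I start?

Your control lacks something that your target has, namely a second, bulky modification. Such a control vouches for the enzyme, but can't tell you whether the target's sites are reachable or whether stripping them would show.

Casein is loosely folded and has no N-glycans. Your protein's glycans or folding might protect a phosphate, or the glycans might mask its shift, making your report a false negative. This is an extrapolation to milk from sparse evidence on a Golgi protein, but it's cheap to check.

Add a PNGase F digest and a combined digest, because a pair unresolved by either enzyme can close up with both. Denature all four aliquots alike, counter the SDS with nonionic detergent, and remove the glycans before adding phosphatase with its cofactors. Judge by the gap after PNGase F alone versus both. Without those lanes, report only unchanged mobility of the glycosylated protein, with phosphorylation unresolved.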